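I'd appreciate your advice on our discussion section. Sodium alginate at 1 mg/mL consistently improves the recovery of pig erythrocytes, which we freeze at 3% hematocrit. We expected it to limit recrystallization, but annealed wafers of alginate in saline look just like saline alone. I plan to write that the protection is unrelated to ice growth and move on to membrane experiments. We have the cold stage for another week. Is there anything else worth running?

Yes, put the erythrocytes into the assay. So far you can say only that alginate alone showed no detectable inhibition. A polymer can behave differently among cells, and you haven't examined that mixture.

Set up saline, alginate, washed cells, and alginate with washed cells, each in independent triplicate. Keep alginate at 1 mg/mL and both cell groups at 3%, then add matched pairs at 1.5% and 8%.

Splat 6 μL from about 1.5 m onto a slide at −78 °C, hold at −8 °C for 20 minutes, and average the ten biggest grains in each field. Calculate the alginate-to-control size ratio with cells and without them. You are looking for a ratio with cells that is clearly under one and under the cell-free ratio. Test the interaction by two-way analysis of variance on log size, and confirm with sucrose sandwiches.

This effect has little evidence behind it and may not extend to alginate. If it appears, write that inhibition in the presence of cells may contribute to protection. If nothing happens at 3%, you have much better grounds for moving on.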